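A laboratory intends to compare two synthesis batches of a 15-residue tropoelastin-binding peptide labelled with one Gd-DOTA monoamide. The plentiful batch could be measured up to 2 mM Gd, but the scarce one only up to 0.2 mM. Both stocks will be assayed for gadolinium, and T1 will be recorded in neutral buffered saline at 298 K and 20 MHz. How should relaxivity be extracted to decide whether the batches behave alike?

Begin with the excess rate that the probe produces in tube i:

Δᵢ = 1/T1(cᵢ) − 1/T1(buffer) = r1(cᵢ)cᵢ.

A least-squares line anchored at the blank has slope Σcᵢ Δᵢ/Σcᵢ². Substitution gives

slope = Σcᵢ² r1(cᵢ)/Σcᵢ².

The slope is thus an average of the individual relaxivities, weighted by concentration squared. A 2 mM tube counts ten thousand times as much as a 0.02 mM tube.

This is harmless when r1 is constant. For this peptide, however, r1 rises about twofold across that interval, presumably through self-association. The slope overstates the dilute value, and identical batches fitted over different ranges can appear different.

To remove the weighting, return to the first equation and take r1(cᵢ) = Δᵢ/cᵢ, in seconds and mM Gd. Measure triplicates of both batches at 0.02 and 0.2 mM, adding 2 mM for the plentiful one to cover two decades. Any blank error is also divided by cᵢ, so replicate the buffer and run matching Gd-DOTA dilutions to expose false trends.

List each r1 with its concentration, and judge the batches only at the concentrations they share.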